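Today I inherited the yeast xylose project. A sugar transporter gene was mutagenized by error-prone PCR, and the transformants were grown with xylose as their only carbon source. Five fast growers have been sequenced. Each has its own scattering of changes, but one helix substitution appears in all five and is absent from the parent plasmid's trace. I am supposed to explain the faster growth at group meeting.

I need that substitution's frequency before growth on xylose. A variant too scarce to show in the parent trace could have swept the library during construction, collecting different mutations along the way. If it reached 90%, all five growers would carry it about 59% of the time (0.9^5) with no benefit at all. I will plate the saved transformants on glucose, selecting only for the plasmid, and sequence four random colonies. If they have it too, I will call it probable background and test the other changes. Until then, its effect is unknown.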